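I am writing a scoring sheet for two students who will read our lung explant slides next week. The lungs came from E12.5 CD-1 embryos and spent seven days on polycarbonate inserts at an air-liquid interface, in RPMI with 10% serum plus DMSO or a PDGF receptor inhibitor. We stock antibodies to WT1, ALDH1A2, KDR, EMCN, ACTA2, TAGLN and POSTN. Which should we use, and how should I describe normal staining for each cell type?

Define normal from your day-seven DMSO explants, and leave a continuous mesothelial rim out of the requirements. WT1 and ALDH1A2 may both fail to outline healthy cultured lungs, including their exposed upper surface, so an embryo-based sheet could fail your controls.

Stain several independent controls, adding uncultured E14.5 sections to confirm that the antibodies work. Keep each of these entries only if it proves reproducible:

- EMCN labels the vascular network. Prefer it to KDR, which is unreliable after this culture.
- ACTA2 or TAGLN labels smooth muscle around the airways.
- POSTN labels fibroblast matrix much as it does in vivo.

Then add this instruction: “Absent, patchy or misplaced WT1 or ALDH1A2 does not by itself show damage, poor technique or a drug effect. Unless these markers have passed validation, mark mesothelium as not assessable and do not estimate coverage.”

Have both students try the sheet on coded controls, and revise or remove any item that makes those look abnormal. That check matters because the marker guidance rests on few, qualitative observations.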